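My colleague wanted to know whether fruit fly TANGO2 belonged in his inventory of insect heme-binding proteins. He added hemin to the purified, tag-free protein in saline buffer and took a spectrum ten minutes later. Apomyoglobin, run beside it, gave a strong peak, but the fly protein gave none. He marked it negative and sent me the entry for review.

The ten-minute exposure to ferric hemin stands out. Apomyoglobin binds quickly, but TANGO2 proteins can require more than four hours, and reductant can yield an earlier, stronger peak. Before classifying it, he should follow 10 µM protein plus 10 µM hemin for six hours in the dark, both with and without 5 mM fresh dithiothreitol. He should check hourly for a band near 412 nm, subtracting buffer-corrected protein-only and hemin-only controls treated identically. The delay is known chiefly from one bacterial homolog, and this will test whether the fly protein shares it.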